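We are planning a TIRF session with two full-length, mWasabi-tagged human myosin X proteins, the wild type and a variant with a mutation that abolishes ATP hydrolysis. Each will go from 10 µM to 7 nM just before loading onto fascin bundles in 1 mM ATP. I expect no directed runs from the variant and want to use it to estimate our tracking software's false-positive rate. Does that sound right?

Yes, that expectation is sound. Predicting no runs goes wrong when the argument rests on myosin X's weak dimerization or autoinhibition, since freshly diluted wild-type protein moves processively despite both. Your prediction has a different basis. The variant cannot hydrolyse ATP, so it cannot power repeated steps, however many dimers are present.

Go ahead with it as the negative control. Image both proteins at 30 °C in 50 mM KCl at pH 7.0, with 0.5 µM calmodulin and your 1 mM ATP. Match the illumination, frame rate and time from dilution to imaging. Correct for stage drift, then apply identical displacement and duration thresholds to both sets of movies.

Wild-type runs should last a few seconds and average around 2 µm on bundles. The variant may give spots that bind or jitter, but it won't give sustained, motor-driven travel. Express anything the software calls a run as events per micrometre of actin per minute, and use the variant's value as your false-positive estimate.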